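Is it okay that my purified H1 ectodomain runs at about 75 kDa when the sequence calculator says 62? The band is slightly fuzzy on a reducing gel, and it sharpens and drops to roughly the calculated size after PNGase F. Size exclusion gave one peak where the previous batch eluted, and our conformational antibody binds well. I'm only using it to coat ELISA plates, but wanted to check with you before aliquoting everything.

Yes, that is normal for an H1 ectodomain, and you can go ahead and aliquot. The calculator counts only the polypeptide, while H1 carries several N-linked glycans that each add roughly 2 to 3 kDa on a gel. They vary from molecule to molecule, which makes the band fuzzy, and your PNGase F result confirms that they account for the difference. The matching size exclusion peak and good conformational antibody binding indicate that the protein is folded and assembled like your previous batch.

Make single-use aliquots in low-binding tubes, ideally at 0.5 to 1 mg/mL, then snap-freeze them and store them at minus 80 °C. If you measure concentration by A280, use the sequence-derived extinction coefficient and the 62 kDa mass, since the glycans do not absorb appreciably there.

For coating, use your established conditions, or start with 50 µL per well at 1 to 2 µg/mL in PBS overnight at 4 °C. Keep BSA and Tween out of the stock and coating buffer, because they compete for the plastic. If you have any of the previous batch left, run it alongside on the first plate with a reference serum so that you can compare titers across lots.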